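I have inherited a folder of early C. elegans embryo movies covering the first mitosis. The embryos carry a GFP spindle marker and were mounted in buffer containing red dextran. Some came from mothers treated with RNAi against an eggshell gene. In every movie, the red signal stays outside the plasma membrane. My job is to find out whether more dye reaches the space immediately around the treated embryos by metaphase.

Dextran and mitosis together make me check where the dye is. Inside an embryo, it collects in the spindle region after the nuclear envelope opens, so using it as a baseline can cancel real enrichment. For that job I would start with polyethylene glycol.

Here it never reaches the cytoplasm, and the spindle only tells me the stage. I will use the dextran as planned, subtracting background and dividing intensity just outside the membrane by bath intensity at metaphase. Higher ratios after RNAi would indicate a more permeable eggshell barrier.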